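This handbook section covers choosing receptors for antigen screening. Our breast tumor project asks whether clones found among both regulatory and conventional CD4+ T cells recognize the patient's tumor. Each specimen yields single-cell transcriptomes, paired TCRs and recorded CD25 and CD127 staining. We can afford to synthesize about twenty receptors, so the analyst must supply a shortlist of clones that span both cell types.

1. Separate CD25-negative, CD25+CD127-low and CD25+CD127+ cells before ranking clones. In breast tumors, double-positive cells can resemble activated Tregs and share many of their receptors. Calling them conventional could fill the shortlist with entirely Treg-like clones.
2. Compare expression across these groups within each tumor, because evidence for that resemblance is limited. FOXP3, CTLA4, CCR8 and LAYN support Treg-like identity despite CD127. High CD40LG, TCF7 and ANXA1 without that program support conventional identity.
3. Flag Treg-gated cells with little FOXP3 and high CXCL13, PDCD1 and IFNG, because they may not be regulatory.
4. Tabulate each patient's clones across all three groups. Shortlist those with transcriptionally supported Treg and conventional members, since only these address our question.
5. Review lopsided clones against measured purity, because 1–3% contamination can mimic sharing.
6. List clones confined to Tregs and Treg-like double-positive cells separately. They may include an intermediate state, although sharing cannot establish a direction of conversion. Do not use them to fill spare places.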